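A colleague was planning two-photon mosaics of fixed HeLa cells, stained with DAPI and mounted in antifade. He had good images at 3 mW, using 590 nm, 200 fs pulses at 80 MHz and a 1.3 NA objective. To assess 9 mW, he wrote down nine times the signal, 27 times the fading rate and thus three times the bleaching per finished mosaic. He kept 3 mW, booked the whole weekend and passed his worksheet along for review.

The way two-photon bleaching grows with power depends on the dye. Some fluorophores have exponents of 3 or more, but for fixed DAPI under these conditions, expect a bleaching exponent b above 1 and no higher than 2. Its signal exponent s is about 1.7 before saturation. The worksheet's factor of 27 should therefore read 3–9.

For a power ratio r, the frames needed for equal photon counts scale as r^(−s), and the dose as r^(b−s). That gives up to 6.5 times fewer frames for about 0.5–1.4 times the dose, so the weekend may be unnecessary. He should plan on the upper end. Saturation can begin around 7 mW, and if signal rises only fivefold, the dose could reach 1.8 times.

These doses are calculated from sparse evidence. He should record signal per frame, S, and initial fading rate per frame, k, on fresh fields at 3, 6 and 9 mW, correcting for laser drift. He can then choose the fastest setting with acceptable k/S and inspect count-matched images for signal loss and damage.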